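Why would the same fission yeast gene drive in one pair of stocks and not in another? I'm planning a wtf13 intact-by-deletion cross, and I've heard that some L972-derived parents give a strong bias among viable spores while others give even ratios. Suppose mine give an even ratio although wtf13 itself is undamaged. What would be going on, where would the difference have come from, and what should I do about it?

Best answer: The known cause of that pattern is wtf18-2, a spontaneous allele of the antidote-only paralog wtf18. Reference wtf18 doesn't protect against the wtf13 poison. The variant does, because its last exon, exon 6, matches the driver's. Removing one seven-residue repeat or reverting the C-terminus abolishes the protection.

Only spores that inherit the allele are saved. Thus wtf13 ends up in nearly nine tenths of viable spores when neither parent has wtf18-2, about three quarters when just the driver parent has it, and about half when both do and all spores are covered.

It appeared during ordinary strain construction. Gene conversion from wtf13 during a cross is the likely origin, but that is unproven, and the change could have occurred in mitotic growth. So don't consider a stock safe merely because it has only been re-streaked.

Before your cross, PCR wtf13 and its closest antidote-only paralogs from your two actual parents with unique flanking primers. Sanger-sequence the entire genes and compare their last exons against the reference and the driver. If either parent has wtf18-2, delete it so that neither does, and then mate them.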